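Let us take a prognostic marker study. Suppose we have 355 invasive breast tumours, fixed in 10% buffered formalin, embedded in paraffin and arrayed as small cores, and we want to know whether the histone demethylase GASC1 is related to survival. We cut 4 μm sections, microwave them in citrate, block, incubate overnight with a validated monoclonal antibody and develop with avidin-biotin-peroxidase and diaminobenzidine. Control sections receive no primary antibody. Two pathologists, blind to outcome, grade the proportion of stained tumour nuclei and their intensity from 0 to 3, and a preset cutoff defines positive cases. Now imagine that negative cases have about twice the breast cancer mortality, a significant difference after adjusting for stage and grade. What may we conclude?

I first wonder whether a small core represents its tumour. Patchy staining and scoring by eye will misclassify some cases, especially near the cutoff. But to manufacture a twofold mortality difference, those errors would have to track outcome, for example through systematically sampling necrotic tissue in lethal cancers. With viable tumour nuclei scored blind against a preset cutoff, I expect mostly random error, which would tend to weaken the association.

Could endogenous biotin mislead me after microwave retrieval? It mainly produces cytoplasmic staining and would appear in the no-primary controls, so it is unlikely to distort nuclear scores.

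I also consider whether GASC1 tracks receptor status or treatment. It might, and adjustment for stage and grade would only partly capture that. This limits a claim of added clinical value, but leaves the prognostic association intact.

I would conclude that, in this cohort, negative nuclear GASC1 staining marks about twice the breast cancer mortality, independently of stage and grade. That does not show that losing GASC1 causes aggressive disease, and clinical use would need confirmation in another cohort with oestrogen receptor status, HER2 and treatment accounted for.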